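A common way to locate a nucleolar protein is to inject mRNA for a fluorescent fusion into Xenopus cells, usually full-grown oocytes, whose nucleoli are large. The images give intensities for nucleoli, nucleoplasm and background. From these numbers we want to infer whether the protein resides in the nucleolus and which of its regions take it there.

Let F be the free fusion concentration, and p its passive partition coefficient. Let S be the concentration of nucleolar binding sites, and f the fraction carrying the fusion. The background-subtracted ratio of nucleolar to nucleoplasmic intensity is then roughly

R = (pF + Sf)/F = p + Sf/F.

Suppose every site starts out holding endogenous protein, which leaves at rate k. If a constant fraction q of the replacements is tagged, then

f = q[1 − exp(−kt)].

When kt is tiny, f stays near zero and R approaches p, so a true resident looks unenriched. More mRNA hardly helps, because q cannot exceed one while F keeps rising. Newly built sites, however, take up tagged protein without waiting for a vacancy, and dividing cells build them continually.

This would explain why Gar1 and Nhp2 accumulate in oocyte nucleoli while their partners Dkc1 and Nop10 do not detectably, and why Dkc1 succeeds in embryos. The exchange rates are unmeasured, so treat the model as plausible and check each protein as follows.

1. Start Dkc1 in embryos. Pilot other stable core subunits in both systems.
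2. Test full-length protein first, with Gar1 or fibrillarin as a positive control.
3. Give one- or two-cell embryos 100–500 pg as a starting dose, titrate to the lowest clearly visible level, and image after gastrulation, about a day later. Give oocytes about 1 ng and one to three days.
4. Measure R in unwashed nuclei, isolating oocyte nuclei under oil. Twenty minutes in oocyte Ringer's solution clears obscuring fluorescence for pictures, but changes F.
5. If an intact nuclear fusion gives R near or below one in oocytes while the control works, try embryos.
6. Once it accumulates, alter partner-binding sites and disordered regions separately. Check that mutants can still enter by adding an anti-GFP nanobody to red-tagged versions and looking for recruitment by GFP-fibrillarin.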